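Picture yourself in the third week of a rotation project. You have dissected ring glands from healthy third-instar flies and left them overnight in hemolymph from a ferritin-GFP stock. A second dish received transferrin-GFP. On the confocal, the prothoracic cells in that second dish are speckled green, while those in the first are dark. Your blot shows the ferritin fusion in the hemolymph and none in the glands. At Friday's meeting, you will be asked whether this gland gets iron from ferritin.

Those speckles form when enough GFP collects in one place, so what you photographed was tags. How much iron does each tag stand for? Divide tags per carrier by iron atoms per carrier. Fly transferrin comes out near one to one. A ferritin cage, with probably a few tags and up to 4,500 atoms, comes out near one to a thousand. The same delivery could look a thousand times dimmer. Or GFP might get in the receptor's way. We have no proof of either.

So on Friday, say you can't tell yet, and propose feeding a hungry gland. Healthy ones have nothing to recover from. Knock down AGBE in the gland, which starves it of iron, spares its vesicle traffic, and makes it glow red under ultraviolet light. Culture brain-ring gland complexes in Schneider's medium, with or without hemolymph, for a day or two. Look for fading red and falling Alas transcript.

Suspect ferritin when hemolymph from iron-fed donors works even after a validated transferrin-1 knockdown, while free iron and hemolymph from chelator-fed donors fall short. Even then, another carrier remains possible.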